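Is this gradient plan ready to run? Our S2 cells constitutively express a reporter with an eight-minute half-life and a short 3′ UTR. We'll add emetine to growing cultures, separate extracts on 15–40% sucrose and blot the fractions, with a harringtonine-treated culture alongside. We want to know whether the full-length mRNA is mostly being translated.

Best answer: You're sampling an unstable molecule while its synthesis continues, which keeps intact copies abundant and makes short-lived breakdown products easy to overlook. People hunting ribosome-bound decay fragments can get a false negative that way, which is why they stop transcription for about a half-life before adding emetine.

Fragments may well be inconspicuous on your blot too. However, your question concerns where the full-length band sediments, and missing the shorter species can't change that.

Go ahead as written. Give emetine at 100 µg/mL for ten minutes and quantify the intact band across the gradient. If it is mostly translated, it should lie mainly in the ribosome-containing fractions and move to lighter ones with harringtonine.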